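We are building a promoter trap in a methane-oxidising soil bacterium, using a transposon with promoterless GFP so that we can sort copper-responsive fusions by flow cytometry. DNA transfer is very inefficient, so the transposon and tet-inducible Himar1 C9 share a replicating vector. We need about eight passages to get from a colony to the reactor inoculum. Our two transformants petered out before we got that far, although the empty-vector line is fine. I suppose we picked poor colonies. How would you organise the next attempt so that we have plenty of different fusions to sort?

I would change the enzyme before picking more colonies. Your trap depends on the same thing as any library made from a replicating donor: the cells must carry it intact until induction. Tet promoters leak, and C9 may be excising the transposon or hitting essential genes during expansion. For illustration, losing a tenth of the cells per generation leaves about 1.5% of the expected yield after 40 generations.

1. Rebuild with Himar1 E137K, returning residue 131 to glutamine. This is the change that matters most. It retains roughly 40% of C9's activity in E. coli, and a larger induced culture can make up the difference. I would try C9 first for a quick expansion on a temperature-sensitive vector, but you need the most active enzyme that lasts eight passages.

2. Keep tet control and add a theophylline riboswitch, accepting lower peak expression for a quieter uninduced state. A riboswitch alone may not rescue C9.

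3. Carry the new lines through at least eight selective passages alongside empty-vector, transposon-only and transposase-only lines. If only the complete construct declines, weaken translation further or step down to Q131R alone or wild type. My diagnosis is unproven, and the support for this design comes from Chlamydia, so this test decides whether it suits your organism.

4. Compare no inducer, anhydrotetracycline, theophylline and both together. Theophylline may add nothing.

5. Expand, induce, and sequence samples taken with and without induction before sorting. Count distinct transposon-chromosome junctions. Retained plasmid may dominate the reads and may also produce GFP, so neither total reads nor fluorescence measures diversity.

6. If one insertion keeps recurring, look for it in independent transformants. It could be a hotspot or an early clone.

7. Combine separate inductions until adequately deep sequencing finds few new sites, and then sort with and without copper.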